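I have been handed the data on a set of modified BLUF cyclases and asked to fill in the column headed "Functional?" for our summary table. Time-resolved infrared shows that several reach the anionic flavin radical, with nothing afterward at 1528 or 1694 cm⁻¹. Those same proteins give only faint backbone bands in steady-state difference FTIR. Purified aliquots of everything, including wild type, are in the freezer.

My first impulse is to enter "no" and cite the FTIR as confirmation. But could a working enzyme give both results?

It could. The laser experiment tells me how much light state forms per excitation. Under a lamp, a two-state model gives a lit fraction f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lifetime τ. If τ runs to seconds, a yield too small to detect could still build a sizable population. The FTIR, meanwhile, scales with f(light) − f(dark), so anything already lit-like in darkness disappears from it. Catalytic efficiency could be close to normal behind both negatives.

That means I need to thaw the aliquots.

First, I will take visible spectra in the dark and with the lamp held on. Even a partial flavin red shift would make me suspect activity, though it would prove nothing.

Second, and most important, I will assay every protein under continuous light, coupling pyrophosphate release to NADH oxidation at 340 nm. This is what decides the column.

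Third, I will set each absolute dark rate beside that of wild type. A high one would point to a pseudo-lit population, which would also make fold activation look poor.

Fourth, I will titrate ATP and fit v = kcat[E][S]/(KM + [S]). I want kcat, KM and their ratio in the table, because a normal ratio can conceal slow turnover.

Fifth, I will quench parallel reactions and add the coupling reagents after illumination, in case the lamp disturbs the readout.

These proteins may well be inactive. There is too little evidence to say how often such spectra mislead, and both explanations remain proposals. For now, my entry is "No light state detected; small FTIR change; activity under continuous light not yet measured."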